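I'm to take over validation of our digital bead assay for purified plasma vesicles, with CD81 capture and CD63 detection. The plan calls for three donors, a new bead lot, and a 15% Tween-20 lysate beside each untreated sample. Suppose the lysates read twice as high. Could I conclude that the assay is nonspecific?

That would assume that processing erases the target, but what a detector needs can be much hardier than the specimen. Formalin kills the tissue of a pigmented rat eye, yet drugs in it remain largely measurable, for reasons still unclear. My survivor would be membrane with both markers on it, and I'd risk scrapping a working assay for detecting it.

So a doubling wouldn't show nonspecificity. Limited evidence says Tween-20 can nearly triple this signal, probably by breaking vesicles into more pieces that qualify. The better test is about 20 minutes of sonication, kept cool, with no detergent. I'll sample from 0 to 30 minutes at equal input, and look for the reading to bottom out near the blank.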